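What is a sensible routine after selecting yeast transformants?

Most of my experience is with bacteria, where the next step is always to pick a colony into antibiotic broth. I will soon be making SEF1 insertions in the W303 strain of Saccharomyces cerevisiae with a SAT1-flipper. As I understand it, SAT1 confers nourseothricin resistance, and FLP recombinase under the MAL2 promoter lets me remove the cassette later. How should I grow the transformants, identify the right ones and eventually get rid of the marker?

Change one habit: pick onto another plate. W303 cells with the MAL2-driven flipper at SEF1 do poorly in nourseothricin broth, while they grow on nourseothricin agar. The bacterial routine can leave you short of cells and convinced that good transformants are false positives.

Use YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL nourseothricin for both selection and upkeep. The dose must stop your untransformed strain. Identify correct clones by PCR.

When you need a liquid culture or more material, find out what your clone tolerates:

1. Prepare YPD broth and plates with 0, 10 and 75 µg/mL drug.
2. Inoculate the broths with a verified clone and, separately, its parent at equal density. Streak both on the plates too.
3. Take optical densities the next day, and score plates at two to three days.
4. Use any broth that supports good growth of the clone while stopping the parent. If only agar does that, stick to agar, and see first whether scraped selective patches give you enough cells.
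5. If you can't do without liquid, dilute the clone's no-drug culture and spread the same volume on selective and plain plates. Roughly equal counts mean short cultures without drug are fine. Many fewer on the selective plate mean you should remain on agar. PCR with cassette-flanking primers on individual colonies from the plain plate lets you look for excision. Unintended excision is only one candidate explanation for the broth trouble, so don't assume you will find it.

Once you want the marker gone, grow the clone overnight at 28 °C in 3 mL of YP-maltose without drug, followed by three days on YP-maltose agar. Streak colonies on YPD with and without 10 µg/mL nourseothricin, and confirm the sensitive ones by PCR. These can go into normal drug-free broth. Until then, keep your verified clones on selective plates, including any that fail in a tube.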